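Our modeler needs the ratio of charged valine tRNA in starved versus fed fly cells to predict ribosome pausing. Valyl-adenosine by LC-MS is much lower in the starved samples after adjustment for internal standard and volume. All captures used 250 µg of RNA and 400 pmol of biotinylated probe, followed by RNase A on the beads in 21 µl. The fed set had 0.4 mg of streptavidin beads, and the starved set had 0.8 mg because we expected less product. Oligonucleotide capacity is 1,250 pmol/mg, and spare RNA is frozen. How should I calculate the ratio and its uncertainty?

Remeasure before passing on a ratio, because bead mass changed together with starvation. Your probe calls for 1.25 × 400 ÷ 1,250 = 0.4 mg. Doubling that adds little capture and can lower the signal from a small digest by half or more. The model could then predict pausing from what is really poor recovery. Your adjustments do not fix this, since a standard added afterward cannot track product that never left the pellet.

Do not apply a correction factor. The size of the loss is poorly established and may differ for your beads and tRNA.

1. Pool some spare RNA and assay it at 0.2, 0.4 and 0.8 mg of beads, in triplicate. Pick the lowest mass that approaches the maximum signal.
2. If starved samples are hard to quantify at that mass, raise RNA input equally in both groups.
3. Process fed and starved samples side by side. Anneal RNA and probe in 500 µl of 2× SSC (pH 4.8, 50°C, one hour), then cool, capture on the chosen mass, and wash in that buffer.
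4. Suspend each pellet in 10 µl of buffer plus 11 µl of RNase A (1.5 U/µl in 200 mM sodium acetate). Allow ten minutes at room temperature before quenching with 2.2 µl of 50% trichloroacetic acid. Include no-enzyme and unrelated-probe controls, which should yield nothing.
5. Spin down, remove a constant aliquot, add a constant amount of standard, and measure the supernatant left behind.
6. Compute each signal as (2′ area + 3′ area) ÷ standard area × total supernatant volume ÷ aliquot volume.
7. Take logarithms, with one value per independent culture. Subtract the fed mean from the starved mean, calculate a Welch confidence interval, and exponentiate the difference and its limits.

Give the modeler that ratio and interval, noting that it describes charged tRNA at equal total RNA input and so also reflects any change in the tRNA's abundance.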